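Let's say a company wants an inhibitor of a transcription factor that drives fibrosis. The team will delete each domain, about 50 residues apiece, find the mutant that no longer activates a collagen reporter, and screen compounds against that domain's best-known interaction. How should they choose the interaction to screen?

The whole screen depends on that map. An expressed, partly functional deletion mutant can lose an activity whose real home is intact next door. We know this from one adenoviral E1A activity, in reporter assays in one cell line. Here it would mean screening the wrong interaction.

So walk small deletions across the domain and both flanks. Try fragments lacking it. Refill inactivating small gaps, especially between domains, with equally long unrelated sequence, and retest each activity, reading recovery as probable spacing. Then pick your target.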